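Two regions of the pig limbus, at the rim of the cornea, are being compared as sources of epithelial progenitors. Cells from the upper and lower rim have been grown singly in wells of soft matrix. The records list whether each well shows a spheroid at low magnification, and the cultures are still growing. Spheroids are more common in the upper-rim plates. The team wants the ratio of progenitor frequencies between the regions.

Dividing one spheroid rate by the other could mistake smaller clones for scarcer progenitors. A productive founder is recorded only if its descendants become visible, so missing half of one region's clones would distort the ratio twofold. Whether that happens in limbal cultures has to be measured.

Every productive well either shows a spheroid or looks vacant. Let v be the fraction showing one, a the chance that such a well contains colony-forming cells, and b that chance for a vacant-looking well. Adding the two routes gives f = v × a + (1 − v) × b. Using v alone amounts to assuming that a = 1 and b = 0.

To obtain both terms, dissociate every well, vacant-looking ones above all, into separate adherent colony cultures suited to limbal cells. Seed sparse harvests completely and dilute large ones. Treat any epithelial colony as a positive, compute f for each region, and take that ratio.

Clone output is a different quantity, equal to colonies divided by the fraction seeded. Report its median and distribution alongside f.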